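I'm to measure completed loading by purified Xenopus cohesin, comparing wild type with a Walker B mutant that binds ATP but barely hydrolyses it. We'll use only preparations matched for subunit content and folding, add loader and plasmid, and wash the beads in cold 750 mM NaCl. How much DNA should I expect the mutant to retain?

The obvious worry is a misassembled mutant, but the matched preparations cover that. What bothers me is judging an endpoint by a test that something unfinished might pass, which inflates success. Simulated urea crystals can look sound after energy minimization and still lose their order when run at room temperature.

Cold retention could be my easy pass. Fission yeast cohesin and loader encircle DNA before hydrolysis, in a state that resists cold salt and empties on linearization just like the loaded ring. So I suspect that the frog mutant will retain substantial DNA, falsely suggesting that it loads.

In yeast, an hour of high salt at 32°C strips that intermediate and leaves hydrolysis-loaded complexes. I'll try this on half my beads, in 500–750 mM NaCl without nucleotide, keeping half cold. For frog proteins I'll need a time course, checking that cohesin stays on the beads. I'll read loading where the mutant signal has plateaued and wild type still holds.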